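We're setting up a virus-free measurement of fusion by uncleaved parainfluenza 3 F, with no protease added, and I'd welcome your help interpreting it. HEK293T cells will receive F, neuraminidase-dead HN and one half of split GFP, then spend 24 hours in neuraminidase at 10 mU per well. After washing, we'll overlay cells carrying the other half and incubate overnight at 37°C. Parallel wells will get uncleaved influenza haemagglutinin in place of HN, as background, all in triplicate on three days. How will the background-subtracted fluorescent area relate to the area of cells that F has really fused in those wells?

The signal begins with F at the cell surface. Uncleaved F cannot release its fusion peptide, so any fusion must come from a fraction cleaved by the cells' own proteases. That fraction may be very small, but its fusion would still be real.

The first possible loss is fusion between F-expressing cells, which share one GFP half and stay dark. Neuraminidase suppresses this before the overlay by removing the sialic acid that HN must bind to trigger F. Receptors return after washing, but by then receptor-rich partner cells are present. A growing syncytium needs to take in only a few of these to light up, so wholly dark fusions should be a minority.

Next, the halves must meet and mature. This takes hours, which an overnight incubation allows, and the GFP then spreads through the shared cytoplasm. Only the latest or dimmest fusions are missed. Very large syncytia could detach, but these are unlikely with so little activated F.

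Finally, subtraction would remove real signal if the haemagglutinin wells fused appreciably. Uncleaved haemagglutinin tethers cells but neither fuses them nor supplies HN's specific trigger for F. Those wells should therefore mainly report autofluorescence and spontaneous complementation.

The background-subtracted area should thus track the area really fused by F, as a modest underestimate. With F remaining uncleaved, both should be near zero. A reproducible excess would indicate real HN-triggered fusion, most likely through a little endogenous cleavage.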